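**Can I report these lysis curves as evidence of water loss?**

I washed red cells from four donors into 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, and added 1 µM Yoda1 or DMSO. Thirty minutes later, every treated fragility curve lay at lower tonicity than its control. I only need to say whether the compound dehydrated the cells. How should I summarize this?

Fit each curve with a four-parameter sigmoid and subtract each donor's DMSO midpoint from their Yoda1 midpoint. Report the mean difference with its confidence interval, reading a negative value as dehydration.

Your incubation would be too short in RPMI/Albumax, where this dose takes around 6 hours to show an effect, probably because calcium is low. Your cells were in saline with 2 mM calcium, however, where water loss within half an hour is expected. The ordinary interpretation holds, and you need no longer incubation to answer your question.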